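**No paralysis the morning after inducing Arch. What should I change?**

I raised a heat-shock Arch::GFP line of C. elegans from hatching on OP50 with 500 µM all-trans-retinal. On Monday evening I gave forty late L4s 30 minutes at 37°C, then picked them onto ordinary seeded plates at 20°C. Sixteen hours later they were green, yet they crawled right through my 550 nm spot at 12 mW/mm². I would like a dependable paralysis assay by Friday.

**Best answer:** Most people would pick brighter worms or turn up the lamp, but Arch without retinal fluoresces normally and cannot use the light. Retinal eaten earlier apparently runs low about 6 hours after feeding ends, whereas Arch needs roughly 12 hours to reach full effect. Expect essentially no paralysis from your schedule. That depletion time is inferred, so confirm it by giving these animals 3 hours on retinal and retesting. Next time, recover them on retinal plates. After 24 hours there, they should stay responsive for a day on ordinary food.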